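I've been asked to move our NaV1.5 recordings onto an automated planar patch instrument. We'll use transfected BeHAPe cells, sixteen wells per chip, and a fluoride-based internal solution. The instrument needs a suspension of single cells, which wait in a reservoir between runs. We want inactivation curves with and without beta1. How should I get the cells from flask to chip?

Whatever I choose, I'll be pulling live cells apart and changing their surroundings just before asking them to perform. Cells react quickly to such treatment, and the resulting failure is easily taken for an inborn defect. Candida yeast mutants that can't make the sugar trehalose die during ordinary dilution in saline, probably from osmotic shock, so colony counts understate how many were alive.

My equivalent of that dilution is making the suspension. In manual patching, BeHAPe cells bleb after fresh medium or pipetting shear, and the blebs can prevent gigaohm seals. I suspect they would fail on chips too, and even with gentle handling the line is considered suited only to low-throughput work, so I may have to keep patching manually or find a sturdier host.

The manual protocol is my starting point: lift with Versene the day before, keep the cells in conditioned medium, disperse through a 10 µm mesh with minimal pipetting, and allow about 30 minutes in bath solution. I'll start the medium now, since it needs a week beyond confluence before filtering. Overnight plating won't carry over to a suspension instrument, so I need a pilot comparing blebs and seals against cells triturated in fresh medium. I'll prepare small batches and check whether 30 minutes in external solution holds as a limit in the reservoir.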